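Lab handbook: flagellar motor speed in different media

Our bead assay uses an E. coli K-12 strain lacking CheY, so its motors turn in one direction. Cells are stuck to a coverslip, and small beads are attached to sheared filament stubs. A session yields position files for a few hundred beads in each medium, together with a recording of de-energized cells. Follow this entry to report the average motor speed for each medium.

Above all, use the directional power spectrum both to decide which beads rotate and to measure how fast. Demanding an open ring can throw away most working motors and leave slower ones, while angle counting on the rest drops turns whenever noise crosses the center.

1. Start with all beads, de-energized ones included. Delete doublets, recognized by brightness or radius, and tracks that hop, because neither follows one bead.

2. Form x + iy and obtain its two-sided power spectrum. Name the motor's side F and the other R. Ordinary jitter feeds both equally on average.

3. Work out sum(F − R)/sum(F + R) up to half the frame rate. To exclude drift, begin at the lesser of 10 Hz and 5% of the usual speed.

4. Where a motor stops, fit a robust piecewise trend to its angle and retain the longest run above one-third of its top speed, so pauses do not distort the estimate.

5. Fit a Gaussian to F − R for that run. The center is the speed in revolutions per second.

6. Begin with minimum scores of 0.15 for the whole record and 0.2 for the run. Require at least 80% of the difference area under the Gaussian, so that one peak dominates.

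7. Graph score against apparent angular speed. De-energized cells should scatter evenly around zero, and energized cells should add a single tail. Raise thresholds until controls almost never qualify, and mirror them to estimate false acceptances.

8. Average all qualifying beads for each medium, whatever their shape.

9. Test for bias, since its size is not established for flagella. Take beads with no more than 2% of points inside one-third of the fitted radius. Comparing their angle and spectral speeds tests the estimator. Comparing their spectral speeds with the other rotors' tests selection.

This procedure needs sustained one-way rotation far below half the frame rate. Steps and dwells still need clean angle traces.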